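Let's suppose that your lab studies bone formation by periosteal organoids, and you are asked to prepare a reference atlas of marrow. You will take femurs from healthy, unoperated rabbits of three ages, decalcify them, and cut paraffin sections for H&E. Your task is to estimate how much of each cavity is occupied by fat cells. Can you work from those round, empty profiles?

Yes, you can. The time to hesitate is when you're reading a gel graft. Rat periosteal organoids implanted in Matrigel contain holes that look like fat but stain negative for perilipin and Oil Red O, and there you would keep frozen tissue and run both stains with a fatty control.

But look at our rabbits. Their marrow is healthy, uninjured and has never received gel, so neither residual carrier nor fat necrosis is at issue. Outline the typical fat cells on H&E, divide their area by total marrow area, and compare the ages.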